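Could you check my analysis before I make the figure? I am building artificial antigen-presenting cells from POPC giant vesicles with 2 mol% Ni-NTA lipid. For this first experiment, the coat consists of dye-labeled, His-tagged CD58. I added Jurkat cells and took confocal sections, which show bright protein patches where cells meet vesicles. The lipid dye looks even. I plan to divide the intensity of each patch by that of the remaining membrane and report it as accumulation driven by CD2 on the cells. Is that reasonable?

Yes, go ahead. That interpretation needs more care when a coat binds itself, as refolded, labeled class I peptide-MHC or PD-L1 can. Those proteins can stick vesicles together and form patches with no receptor present. Your only protein is CD58, which does not behave that way on these membranes and serves as a negative control for self-binding.

Subtract the background, then divide the mean CD58 intensity at each cell contact by the mean on that same vesicle's free membrane. With the lipid signal even, a ratio above 1 is reasonably read as CD2 gathering its ligand.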